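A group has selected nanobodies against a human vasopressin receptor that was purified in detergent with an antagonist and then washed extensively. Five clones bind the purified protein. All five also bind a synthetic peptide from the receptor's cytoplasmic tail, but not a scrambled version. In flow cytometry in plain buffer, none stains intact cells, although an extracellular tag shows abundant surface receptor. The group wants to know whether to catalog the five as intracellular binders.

Catalog them as intracellular binders, and confirm this with ordinary permeabilized staining. The reasoning follows from what produces a cell stain.

Specific signal is roughly proportional to R × A × N/(N + Kd). Here R is the amount of receptor, A is the fraction of epitopes accessible, N is the free nanobody concentration, and Kd is its dissociation constant under the staining conditions. The tag shows that R is ample. Provided detection works, a blank therefore means that A is near zero or that Kd is far above N.

For a clone known only to bind whole receptor in detergent, both remain possible. It might reach into the extracellular pocket and bind tightly only alongside a drug, often the one used in purification, even though that drug was washed out before selection. Such a clone needs staining with vehicle, the purification ligand, and several other ligands before anyone assigns it a face.

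These five, however, specifically bind an isolated piece of the cytoplasmic tail. That peptide has no drug pocket and never went through the purification. On intact cells, the same segment lies behind the membrane, so A is zero. Adding a ligand cannot expose it, and a ligand panel would not help.

Proceed as usual:

1. Fix receptor-expressing and receptor-negative cells, and permeabilize half of each sample.
2. Incubate with each nanobody, starting at 250 nM for one hour.
3. Wash and add the secondary reagent, including a secondary-only control.
4. Gate on the receptor tag, and compare the signal with that of identically treated receptor-negative cells.
5. Repeat with excess tail peptide, which should compete away specific staining.

Receptor-specific staining that rises on permeabilization confirms access from inside. If a clone stays blank, check whether fixation or modification of the tail masks its epitope.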